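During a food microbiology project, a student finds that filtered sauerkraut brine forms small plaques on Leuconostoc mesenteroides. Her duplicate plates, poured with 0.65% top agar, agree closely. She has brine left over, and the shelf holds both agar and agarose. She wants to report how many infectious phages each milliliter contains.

1. What might reporting her count immediately get wrong?

It could be severalfold low, because conventional overlays can suppress plaques on both duplicates alike.

2. Which gel should she try next?

She should try 0.3% ordinary agar. Despite its purity, equally dilute agarose can produce fewer plaques, half as broad or smaller.

3. How will she know it is soft enough?

Evidence across phages is sparse, so she should compare replicated 0.2%, 0.3% and 0.5% agar plates under otherwise identical conditions. The gel is soft enough when further softening no longer raises the titer.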